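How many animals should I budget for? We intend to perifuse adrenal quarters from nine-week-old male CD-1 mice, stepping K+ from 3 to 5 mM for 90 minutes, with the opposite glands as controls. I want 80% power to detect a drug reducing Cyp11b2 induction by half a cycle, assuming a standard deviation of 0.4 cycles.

Your calculation presumes that there is at least half a cycle of induction to remove. Whenever an effect size is assumed for untested donors, the arithmetic can be right and the experiment powerless, because replication cannot supply a missing response.

In C57BL/6 mice, your stimulus roughly doubles the transcript in female fragments, while males apparently give none of that rise, for reasons unknown. CD-1 males may differ, but you risk spending a whole cohort on a false negative.

Budget for females, starting with about six in a vehicle-only pilot. Include the customary overnight potassium-deficient feed, although its contribution is unproven. Check for a shift near one cycle, then put the pilot's standard deviation, s, into 16s²/d², with d = 0.5. If s really is 0.4, that comes to eleven females per group, rounded up.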